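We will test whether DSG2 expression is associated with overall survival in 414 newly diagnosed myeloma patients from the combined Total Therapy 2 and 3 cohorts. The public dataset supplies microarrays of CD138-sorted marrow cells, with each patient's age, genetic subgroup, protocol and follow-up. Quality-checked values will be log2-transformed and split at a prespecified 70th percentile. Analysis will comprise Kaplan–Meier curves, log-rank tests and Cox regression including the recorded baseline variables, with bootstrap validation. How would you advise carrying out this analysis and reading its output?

The first consideration is the pooling of two regimens. Total Therapy 3 added bortezomib and was run later, so both survival and follow-up may differ. To create a spurious association, high DSG2 would also have to be appreciably more common in one protocol. A large imbalance is unlikely for a pretreatment measurement in similar patients, although array batch could produce some. Because protocol is recorded and enters the Cox model, any such imbalance is handled there, and a cross-tabulation will show whether the unadjusted curves are affected.

Genetic subgroup is a more plausible source of overlap. If high DSG2 clusters in an adverse group such as t(4;14), the unadjusted association could partly reflect that group's prognosis. Subgroup is also in the model, however, so this affects how the crude and adjusted estimates are read without undermining the design.

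The analysis can proceed as planned. Apply the prespecified cutoff once across the cohort, giving about 124 high and 290 low patients. Present Kaplan–Meier curves with numbers at risk and the log-rank test, then fit DSG2 with age, subgroup and protocol. Check proportional hazards with Schoenfeld residuals, stratifying by protocol if needed. Continuous log2 expression and protocol-specific estimates make useful secondary checks. Bootstrap the whole procedure to assess stability and optimism, remembering that precision depends on the number of deaths.

The main result is the adjusted hazard ratio with its confidence interval. A value above 1 with an interval excluding 1 means that high DSG2 is associated with shorter survival beyond the recorded variables. A crude association that shrinks towards 1 on adjustment suggests prognostic information shared with those variables, while a wide interval spanning 1 is inconclusive. A positive result supports a prognostic association in these cohorts, but does not establish causation or independence from unrecorded factors such as stage.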